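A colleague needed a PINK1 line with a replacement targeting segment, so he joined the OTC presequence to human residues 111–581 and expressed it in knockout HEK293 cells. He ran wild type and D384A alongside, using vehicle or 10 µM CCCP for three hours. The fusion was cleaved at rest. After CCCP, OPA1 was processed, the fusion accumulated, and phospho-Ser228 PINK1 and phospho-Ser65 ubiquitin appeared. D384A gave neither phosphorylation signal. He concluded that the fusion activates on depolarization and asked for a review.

His conclusion is sound, and he can proceed with the line.

The construct that would deserve caution is one held directly in the outer membrane by an anchor. That arrangement can produce plenty of PINK1 but no detectable phosphorylated ubiquitin or Parkin, with or without CCCP, even though anchored fusions have been said to recruit Parkin. The probable explanation is that the kinase never engages the TOM complex. Trimming past Ile111 also causes trouble, because it damages the predicted helix that rests against the C-terminal extension.

He used the OTC presequence, which sends the protein into TOM, and he kept the whole fragment from Ile111. Activation after depolarization is exactly what this design predicts. Resting cleavage supports import, OPA1 processing shows that the treatment worked, and D384A ties the signals to kinase activity.

He should finish in the ordinary way, dividing each band by its mitochondrial loading control and expressing it relative to CCCP-treated wild type. Experience with retargeted PINK1 is mixed across groups, so he should check that the response holds in his routine replicates. No redesign is needed.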